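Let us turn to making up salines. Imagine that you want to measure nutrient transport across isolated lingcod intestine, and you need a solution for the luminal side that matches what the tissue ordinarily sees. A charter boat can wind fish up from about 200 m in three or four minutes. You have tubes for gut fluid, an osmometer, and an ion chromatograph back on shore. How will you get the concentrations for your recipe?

Bring the fish home alive. Lingcod have no swim bladder, yet even a brief haul may drive seawater into the gut. Copy deck fluid, and your anterior saline could be too concentrated, with too much sodium and chloride and too little magnesium. You might also mistake the difference between segments for absorption.

Instead, copy fluid from fish kept quietly at habitat temperature for at least nine days, ending with four days unfed and unhandled. That timing is only a guide, so sample later too and check for stability. Use deck fluid just for comparison.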